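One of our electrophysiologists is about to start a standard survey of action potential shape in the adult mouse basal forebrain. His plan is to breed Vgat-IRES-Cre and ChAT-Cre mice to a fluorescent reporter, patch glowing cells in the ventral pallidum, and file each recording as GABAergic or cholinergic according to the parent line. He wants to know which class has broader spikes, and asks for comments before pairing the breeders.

He should label the Vgat group by injecting Cre-dependent AAV into adults. The planned cross can also mark most cholinergic neurons, blurring his comparison, whereas virus marks very few. That finding rests on just one reporter, ZsGreen, but includes his region. ChAT-Cre crosses are usually as specific as virus.

Laboratories differ in their results, so he should stain age-matched pallidal sections for ChAT. He can expect roughly 90% or more of the ChAT cross's labeled cells to stain, and otherwise should switch to virus and restain. I recommend pairing the ChAT breeders and booking injections for the Vgat mice.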